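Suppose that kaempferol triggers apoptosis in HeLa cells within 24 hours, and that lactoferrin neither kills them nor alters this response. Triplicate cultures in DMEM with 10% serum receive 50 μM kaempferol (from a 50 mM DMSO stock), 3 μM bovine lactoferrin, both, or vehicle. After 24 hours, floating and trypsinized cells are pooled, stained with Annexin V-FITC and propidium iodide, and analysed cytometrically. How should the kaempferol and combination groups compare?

Annexin V-FITC reports exposed phosphatidylserine, and propidium iodide reports a leaky membrane, so it is worth asking what else could produce those signals. The DMSO could, since enough of it injures cells. However, your 1,000-fold dilution leaves 0.1%, whereas appreciable killing of HeLa cells in a day generally takes roughly ten times that or more. With DMSO matched across groups, any small effect also appears in the vehicle baseline, so it would not be credited to kaempferol.

The cytometer also counts any green light as FITC, and flavonols can fluoresce inside cells. To mimic apoptosis, retained kaempferol would have to approach the brightness of an Annexin-positive cell, which is typically tens of times above background. Kaempferol absorbs mainly near 365 nm, is poorly excited at 488 nm, and is partly removed by washing. If it caused no apoptosis, you would expect at most a modest shift of the whole population, without a distinct bright subset or extra propidium iodide uptake. An unstained aliquot of treated cells will show any such shift when you set the gates.

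Lactoferrin could conceivably hide the signal, because it is cationic and might compete for anionic lipid. But 3 μM is present only during culture, and most is removed before staining, while Annexin V binds very tightly in calcium-containing buffer. Substantial masking is therefore unlikely. Pooling the floating cells also prevents the dying population from being selectively lost.

The kaempferol and combination groups should look essentially the same. Both should have fewer viable, double-negative cells than vehicle, more Annexin-positive, propidium iodide-negative early apoptotic cells, and probably more double-positive late apoptotic cells. Lactoferrin alone should resemble vehicle.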